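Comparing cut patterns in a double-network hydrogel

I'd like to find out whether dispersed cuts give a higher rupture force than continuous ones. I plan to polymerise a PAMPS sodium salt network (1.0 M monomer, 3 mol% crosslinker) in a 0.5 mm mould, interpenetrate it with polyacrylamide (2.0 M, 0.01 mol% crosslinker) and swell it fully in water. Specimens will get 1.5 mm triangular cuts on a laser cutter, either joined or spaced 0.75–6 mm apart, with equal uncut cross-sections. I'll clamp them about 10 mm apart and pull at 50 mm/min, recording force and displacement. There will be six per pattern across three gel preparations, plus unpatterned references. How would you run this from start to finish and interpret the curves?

Run it as planned and compare peak forces. I would expect dispersed cuts to carry more, with the advantage depending on spacing.

UV-polymerise the PAMPS under inert gas, soak it to equilibrium in acrylamide, crosslinker and initiator, polymerise again, and swell in water to constant mass. Cut the swollen gel with fixed laser settings, then measure its thickness and remaining ligament widths. Assign two specimens per pattern from each preparation, with unpatterned references. Keep them wet, use sandpaper-faced grips, and pull in random order while filming. Exclude slips and grip failures.

Plot force against displacement, and compare peak force divided by uncut area, treating preparation as a block. The initial slope gives stiffness, a knee or plateau suggests first-network yielding, and the area gives work to rupture. Stepwise drops indicate ligaments failing in turn, while one sharp drop indicates a running crack or near-simultaneous failure.

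Dispersed cuts should help because a long cut concentrates load at its tip, whereas short ones share it among ligaments. Equal uncut cross-sections let you attribute a difference to that arrangement.

The laser does alter the edge, but in wet gel the affected layer should be thin, roughly tens of micrometres to 0.1 mm. These gels typically develop a damage zone of several hundred micrometres or more before a crack advances, and both patterns have identically made tips, so edge damage is unlikely to change the ranking.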